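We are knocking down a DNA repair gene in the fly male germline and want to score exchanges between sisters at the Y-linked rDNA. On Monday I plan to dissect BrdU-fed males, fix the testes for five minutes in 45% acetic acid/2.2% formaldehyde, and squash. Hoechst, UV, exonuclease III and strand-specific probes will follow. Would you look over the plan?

Your probes distinguish sisters only if the BrdU-containing strand is the only one digested. Five minutes in 45% acetic acid can damage DNA enough to produce signal regardless of BrdU, which you might mistake for a knockdown phenotype. On Monday, keep the timing but switch to 13% acetic acid/4% formaldehyde. Carry testes from males given no BrdU through the whole protocol, and score only if they show virtually nothing. Since 13% rests on experience rather than formal optimization, go lower if those testes still hybridize.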